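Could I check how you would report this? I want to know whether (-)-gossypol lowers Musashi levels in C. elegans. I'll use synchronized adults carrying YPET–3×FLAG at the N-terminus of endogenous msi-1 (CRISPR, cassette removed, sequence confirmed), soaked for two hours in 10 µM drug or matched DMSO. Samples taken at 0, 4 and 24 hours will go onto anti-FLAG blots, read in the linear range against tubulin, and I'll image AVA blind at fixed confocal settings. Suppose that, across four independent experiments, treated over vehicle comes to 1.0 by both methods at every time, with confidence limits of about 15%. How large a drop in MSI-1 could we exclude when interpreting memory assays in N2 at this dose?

If we imagine this conclusion turning out wrong, where would the error hide? Both methods measure the same fusion protein, while the memory assays use untagged N2. If the tag blocked drug-induced degradation, blot and microscope would agree and both mislead us. But that needs a fairly specific mechanism, such as degradation requiring the native N-terminus. We have kept the endogenous promoter and 3′ UTR, fluorescent fusions are generally degraded along with their partners, and gossypol is expected to interfere with RNA binding. Unchanged abundance is therefore unsurprising, and masking seems unlikely.

Could the drug simply have failed to enter? Our controls can't see that, but with the same stock and soak, N2 should receive the same exposure. It would limit claims about target engagement without changing our bound for this treatment.

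So we can report that drops greater than about 15% in endogenously tagged MSI-1 are excluded at 0, 4 and 24 hours, in whole worms and AVA. We can reasonably carry that over to identically treated N2, stating that it is an inference from the tagged strain. A memory effect is then unlikely to reflect substantial MSI-1 depletion, although inhibition of its activity remains entirely possible.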